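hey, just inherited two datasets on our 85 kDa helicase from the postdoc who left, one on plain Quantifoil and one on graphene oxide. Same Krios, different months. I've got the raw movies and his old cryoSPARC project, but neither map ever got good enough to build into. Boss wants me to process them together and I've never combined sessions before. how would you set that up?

I'd process each dataset separately through particle cleanup, then merge the good particles. Combining helps most if the two supports give different views, so first look at his 2D classes and orientation plots. Missing views would favour merging, while a blurry domain in both maps suggests flexibility, which more particles alone won't fix.

Start a fresh project and import the sessions separately, each with its own gain reference, pixel size, dose and exposure groups. Check these against the acquisition records, since his settings could be wrong. Run patch motion and patch CTF, then discard thick ice, fits worse than about 5 Å, and crumpled or multilayer graphene oxide.

Pick each set with blobs, then train a separate Topaz model on its best particles, because the backgrounds differ. Extract in a box around 220 to 250 Å wide, binned to about 2 Å per pixel. For 2D, try 100 to 200 classes, 40 iterations and a batch size of 400. Remove only obvious junk, as rare views often look poor. Follow with three or four ab initio classes, going to about 6 Å, and a few rounds of heterogeneous refinement with junk references.

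Before merging, refine each set and compare the maps in ChimeraX for conformation, handedness and scale. If only the Quantifoil map lacks a region, perhaps from air-water interface damage, an intact minority may still supply views missing on graphene oxide. Return to the full Quantifoil stack, remove the dominant partial classes and repeat 2D with more classes until no new complete views appear. Keep even sparse classes showing that region and secondary structure, since 3D sorting can be less reliable here, and merge those if they add views.

If the magnifications differed, extract boxes covering the same physical width and Fourier crop to the same box size, checking that the final pixel sizes match. Then give both stacks to non-uniform refinement with one reference filtered to about 15 Å, keeping exposure group IDs distinct. Leave CTF refinement until you're near 4 Å.

Judge the merge against each separate map by density continuity and directional FSC. If 3D classes split by session, suspect a scale or background difference before calling them conformations. If it's no better, continue with the stronger set, using 3D variability and local refinement for flexibility. If views are still missing, try a small set at 30 to 35° tilt first, since tilting costs signal.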